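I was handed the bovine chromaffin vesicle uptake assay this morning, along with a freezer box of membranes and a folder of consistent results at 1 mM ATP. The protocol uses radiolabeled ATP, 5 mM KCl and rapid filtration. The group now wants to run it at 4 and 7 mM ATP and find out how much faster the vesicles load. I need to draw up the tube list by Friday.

My first impulse is simply to add more ATP, but that would probably understate what the vesicles can do. The best chloride level rises roughly in a straight line with ATP. The inherited 5 mM is about right for the old assay, whereas I should expect something like 10 to 20 mM for the new ones. That is only a guess until I titrate these membranes.

I will start with the stocks. ATP has to stay steady, so I need creatine phosphate and creatine kinase. I cannot substitute our pyruvate kinase mix, since about 20 µM phosphoenolpyruvate would cost me half the uptake. So would about 3 mM sulfate or phosphate. Magnesium goes in as acetate, and any HCl used to adjust pH counts toward chloride.

The main job is the grid. At 1, 4 and 7 mM ATP, I will run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, with potassium acetate evening out the salt. Each condition needs a bafilomycin partner because background could be around two fifths of my counts. In triplicate, that makes 162 tubes.

After subtracting blanks, I will pick the three peaks and fit optimal chloride = a + b × [ATP], valid only from 1 to 7 mM. Normalized curves should reveal the rightward shift, while the unnormalized peak rates will answer the group's question.

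I also want two controls. Oxonol V should show that most of the potential signal remains when uptake collapses at high chloride. I should not blame the driving force there or expect ammonium or nigericin to help. Separately, potassium acetate with nigericin and no chloride should still give substantial uptake.

Nobody knows why the peak moves. ATP might interfere with chloride binding, but it also binds magnesium, so I will record calculated free magnesium and avoid claiming a mechanism.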